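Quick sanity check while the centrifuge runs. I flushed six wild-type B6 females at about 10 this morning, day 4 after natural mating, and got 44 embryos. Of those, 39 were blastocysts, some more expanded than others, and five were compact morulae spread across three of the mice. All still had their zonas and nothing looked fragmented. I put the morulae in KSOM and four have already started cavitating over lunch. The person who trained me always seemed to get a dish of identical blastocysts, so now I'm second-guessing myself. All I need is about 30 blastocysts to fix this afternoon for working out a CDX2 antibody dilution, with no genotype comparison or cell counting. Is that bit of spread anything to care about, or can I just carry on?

Carry on, that spread is completely normal. Mating and fertilization times vary, so a few compact morulae on the morning of day 4 are expected, and four cavitating over lunch shows they were just slightly behind. About seven embryos per B6 female is a good yield, too.

Your 39 blastocysts are enough. Fix them in 4% paraformaldehyde for 15 to 20 minutes at room temperature, and share the expanded ones evenly among your dilutions so that stage doesn't masquerade as an antibody effect. Keep a few for a no-primary control, and add 0.1% PVP to the washes to stop them sticking. Pick the dilution that gives bright trophectoderm nuclei with a dark inner cell mass, judging on the expanded embryos, since early ones can retain some CDX2 in their inner cells.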